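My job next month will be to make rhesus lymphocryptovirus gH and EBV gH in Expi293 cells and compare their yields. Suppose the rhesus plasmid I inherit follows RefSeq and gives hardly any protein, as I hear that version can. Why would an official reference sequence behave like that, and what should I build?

I'll start with the firm part. NC_006146.1 and the infectious clone PX501811 both represent strain LCL 8664, yet RefSeq gH has three extra base pairs near codon 614. Four residues, one a cysteine, become five different ones, with no frameshift. The much poorer expression from mammalian constructs is reported, and I hold that less firmly than the sequence difference.

Why would it happen? That segment is my leading suspect, though other construct differences could contribute. It's tempting to picture a lost disulphide bond and a misfolded protein, but a missing cysteine doesn't prove that. Likewise, the extra bases might be an assembly error, but their origin is unresolved.

I can act without a mechanism. Checking the plasmid against its own map won't help, so I'll translate the insert and compare it with PX501811. If it has the RefSeq segment, I'll change just that stretch and transfect old and new together, keeping vector, tag and gL supply constant. The version matching PX501811 will be my first choice for the EBV comparison.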